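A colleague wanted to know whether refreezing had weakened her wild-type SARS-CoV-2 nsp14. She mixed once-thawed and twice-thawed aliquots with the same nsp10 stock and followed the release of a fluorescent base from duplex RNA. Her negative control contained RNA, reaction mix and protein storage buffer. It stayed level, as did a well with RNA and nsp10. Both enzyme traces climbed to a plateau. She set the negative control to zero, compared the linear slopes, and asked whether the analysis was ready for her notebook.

A hasty result would understate both rates if the control being subtracted were itself cutting RNA. That can happen when an active-site mutant such as D90A/E92A, mixed with nsp10, is used to define zero. Findings on whether that mutant retains activity are mixed, so anyone using it should check the separately purified subunits alone and together against a blank.

Her negative control contained storage buffer in place of protein. There is no mutant catalysis to subtract by accident, and substrate without enzyme is the correct zero. The level nsp10 well also gives no sign that the partner brought in an RNase. She can finish the analysis in the ordinary way.

1. Keep the existing control as F_RNA, the fluorescence of intact substrate.
2. Read an equimolar standard of the free reporter, F_free, in the same buffer and at the same instrument settings. For 2-aminopurine, excite at 310 nm and read at 380 nm.
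3. Turn each reading F into a fraction converted with (F − F_RNA)/(F_free − F_RNA).
4. Fit the linear part of each trace, after any lag and before the curve bends. The plateaus are a poor basis for comparison, because even a weakened enzyme can eventually use up the substrate.
5. Multiply each slope by the starting RNA concentration and divide by the nsp14 concentration to obtain a rate per unit enzyme.
6. Divide the rate of the twice-thawed aliquot by that of the once-thawed aliquot. Record this ratio with the protein concentrations, temperature and reporter position.

Because both traces share one calibration, converting the units will leave her slope ratio unchanged at equal enzyme concentrations. Her baseline and comparison are sound, and the result can go into the notebook without any further protein controls.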